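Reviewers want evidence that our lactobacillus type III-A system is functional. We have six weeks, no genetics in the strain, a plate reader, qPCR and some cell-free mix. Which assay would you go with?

I'd express the system in your cell-free mix and measure guide-dependent GFP knockdown, backed by RT-qPCR. It needs no genetics in the strain, and each attempt takes a day once you have the constructs.

Clone cas10, csm2 through csm5 and cas6 under a promoter your mix supports, ideally with E. coli ribosome binding sites. Leave out csm6 initially, since its nonspecific RNase activity complicates interpretation. On a second plasmid, put one spacer of native length between native repeats. Late sites may not repress, so make four guides antisense to the ribosome binding site and early GFP sequence, plus a nontargeting control. Start a Csm3 catalytic aspartate mutant now too, to test whether knockdown depends on RNA cleavage.

Try 10 µL reactions at 29°C with about 2 to 5 nM each of effector and guide plasmids. Add 0.5 to 1 nM reporter at the same time, because pre-expressing Csm can erase repression and make a working system look inactive. Read every ten minutes overnight. Compare GFP production rates across three independent runs, including a control without effector to exclude simple antisense inhibition. For RT-qPCR, amplify across the target site, treat thoroughly with DNase and include controls without reverse transcriptase, because plasmid carryover can hide knockdown.

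Meanwhile, test the native strain for cas transcripts and crRNA by RT-qPCR. This shows expression in the host, which complements the activity you see in extract. Allow two weeks for cloning, one for a pilot and two for replicates, leaving one spare.

If the reviewers specifically want immunity, or the pilot shows nothing by week three, use plasmid interference in E. coli. Express the full locus, including csm6, and compare transformation by target and nontarget plasmids. The target must be transcribed, and its 3′ flank must not pair with the crRNA tag, or Cas10 stays off. Choosing compatible backbones now makes that switch quick.

If your strain can be electroporated at all, the same challenge using a target for one of its own spacers would be the strongest evidence. Otherwise, describe the system as active when heterologously expressed.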